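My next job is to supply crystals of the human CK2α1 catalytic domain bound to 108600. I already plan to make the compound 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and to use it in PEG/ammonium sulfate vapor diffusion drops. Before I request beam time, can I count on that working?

I can rely on it as a working recipe for this very complex. That stock produces thin plates that diffract to high resolution and have 108600 in the ATP pocket. DMSO, despite dissolving the compound, leaves such drops heavily precipitated and without crystals. The evidence against DMSO is qualitative, so the success of the mixture is the firmer half of the story, and it is the half I need.

That doesn't promise a crystal in every well. It also doesn't license me to switch to soaking, another precipitant or another temperature, where the recipe is unproven. The mechanism is unresolved too, so I shouldn't leave out the ethanol or PEG 400 on a hunch that Cremophor does all the work.

I'll stick to the known conditions. Each drop gets 1 µl of 10 mg/ml kinase, 1 µl of reservoir (21% PEG 5000, 200 mM ammonium sulfate, 100 mM Tris-HCl pH 7.5) and 0.2 µl of my stock. I'll grow them at 20 °C, request the beam time and verify binding by omit map.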